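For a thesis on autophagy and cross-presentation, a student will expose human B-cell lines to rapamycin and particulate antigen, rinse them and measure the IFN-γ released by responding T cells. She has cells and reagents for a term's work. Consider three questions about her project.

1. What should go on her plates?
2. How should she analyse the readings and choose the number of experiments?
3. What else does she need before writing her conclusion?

**Answer 1.** She should pair every particle condition with a minimal-peptide condition, covering vehicle, each dose and each line. The two antigens must be titrated to comparable responses on the rising part of their curves, or surplus peptide may disguise inhibition.

The reason is that more autophagy need not mean more cytokine. She should design for a reduction, because rapamycin can blunt responses after rinsing even when the antigen requires no processing. Cells may meanwhile look normal for survival, uptake and surface MHC-I, so those measurements cannot replace the peptide wells.

**Answer 2.** In each experiment, she finds R, the treated IFN-γ divided by the vehicle IFN-γ, for both antigens. She then tests whether D = ln(particle R) − ln(peptide R) averages zero. General suppression, assumed to scale the arms equally, would lower both ratios without moving D.

Pilot data supply a log effect d and its standard deviation s across experiments. Roughly 8(s/d)² + 2 independent experiments provide 80% power at two-sided α = 0.05, which means about ten if s equals d. The net reduction is powered on ln(R), whereas processing is powered on D.

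**Answer 3.** She should see whether supernatant from rinsed, treated cells inhibits T cells responding to untreated, peptide-loaded presenters, which would suggest carryover. She also needs a different perturbation, always tracking labelled-particle uptake and MHC-I. Each option has a weakness. Starvation can increase uptake, while chloroquine, 3-methyladenine and cathepsin S inhibitors can impair peptide recognition. ATG5 hairpins may kill the cells or give a knockdown too partial to interpret.

Her thesis should ascribe to processing only the departure from peptide that uptake leaves unexplained. The rapamycin effect has a small evidence base and neither proves nor disproves a role for autophagy. Primary dendritic cells, fixed presenters and vaccination would each need their own test.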